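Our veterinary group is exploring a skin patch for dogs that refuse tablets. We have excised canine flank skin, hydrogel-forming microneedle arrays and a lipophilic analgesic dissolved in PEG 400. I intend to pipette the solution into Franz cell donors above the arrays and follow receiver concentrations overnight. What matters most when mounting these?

What matters most is locking the array down while its back remains open to liquid. Place a spacer about 0.5 mm thick around the inserted array so it can expand, bridge it with a rigid perforated disc, and clamp both between donor and receiver. Pour in the dose last.

A mesh weight merely resting on top may let the needles withdraw before tissue water swells them, making your analgesic look impermeable. Experience comes from pig skin, so check in a canine pilot that the needles finish swollen and embedded.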